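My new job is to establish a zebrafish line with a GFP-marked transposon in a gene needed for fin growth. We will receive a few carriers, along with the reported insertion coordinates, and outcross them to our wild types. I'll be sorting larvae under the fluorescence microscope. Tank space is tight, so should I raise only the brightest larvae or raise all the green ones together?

A marker reports a transgene anywhere in the genome and does not identify a locus. In one Drosophila mini-white stock, a second insertion separates on backcrossing and gives darker eyes than the intended allele, and both lines are homozygous lethal. For my fish, that is a risk to check. Choosing bright larvae could lose the allele, while pooling could mix insertions.

I'll raise each brightness class separately, sorting at matched age. Then I'll test fin clips by transposon–gene junction PCR, with transposon-internal and genomic controls. I'll breed from junction-positive fish, however brightly they glow.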